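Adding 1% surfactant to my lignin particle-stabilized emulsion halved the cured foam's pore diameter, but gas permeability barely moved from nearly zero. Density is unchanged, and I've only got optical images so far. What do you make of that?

Most likely you've made smaller cells that are still closed. The surfactant helped break up the droplets, but lignin still armors the films between them, so windows don't form. Unchanged density fits, since water fraction mainly sets that.

- First, trim both faces and retest, because a mold skin can hide an open interior.
- If flow stays low, get SEM of a fracture face, as optical images can miss small windows. Intact walls mean closed cells, while sparse pinholes mean opening has begun.

In either case, try 2, 3 and 5% surfactant at fixed lignin loading. Stirring it in after emulsification keeps cells larger, but low doses can leave them closed. If yours is water-in-oil, also try adding it, diluted in monomer, just before the last water portion, which may give it fresh interface to reach. This doesn't hold everywhere, so compare permeability for both timings at equal dose. If that fails, reduce the lignin or raise the internal phase toward 80 to 85% to thin the walls, accepting some loss of strength.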